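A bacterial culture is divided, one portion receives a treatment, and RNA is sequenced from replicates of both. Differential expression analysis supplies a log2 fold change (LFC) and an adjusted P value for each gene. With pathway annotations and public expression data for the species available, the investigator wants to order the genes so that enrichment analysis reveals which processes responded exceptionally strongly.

The essential step is to divide each gene's change by the change expected from its variability across many other conditions. To see why, write

|LFC| ≈ f(TP) × r.

Here TP is transcriptional plasticity, the breadth of expression a gene's regulation ordinarily permits. The function f gives the typical response at that breadth, and r expresses how exceptional this response is. Because f usually rises with TP, sorting on LFC rewards habitual movers. Shrinkage and Wald statistics deal with replicate noise and do not model f. Taking logarithms gives

log10|LFC| ≈ log10 f(TP) + log10 r,

so r can be recovered from a regression residual.

Measuring TP requires a diverse, same-species compendium of several hundred samples. Exclude genes under 150 bp, normalize by trimmed mean of M-values, and compute reads per kilobase per million (RPKM). Discard genes unexpressed in over 1% of samples or in the bottom 1% of Shannon diversity, and samples with over 5% of genes unexpressed. Since spread depends on expression level, fit the standard deviation of log2(RPKM + 1) against its mean by LOESS (span 0.7, degree 1). Each residual plus the average fitted standard deviation is a TP value.

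To estimate f, take genes with TP and adjusted P < 0.05, and regress log10|LFC| on log10(TP) by LOESS (span 0.5, degree 1), once per direction. For residual e, 10^e estimates r. Adding a baseline from that direction's mean fitted value m and restoring the sign yields

score = sign(LFC) × (10^e + 10^m).

Run preranked enrichment on descending scores, then on those genes' LFC, calling pathways gained, lost or consistent at adjusted P < 0.1.

The model predicts a positive Spearman correlation between TP and magnitude that vanishes after adjustment. If it lingers, revisit the span. If it was never there, or significant genes are too few for a stable fit, skip adjusting. Pathway-level evidence is limited, so also report Wald ranking and verify new hits independently.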